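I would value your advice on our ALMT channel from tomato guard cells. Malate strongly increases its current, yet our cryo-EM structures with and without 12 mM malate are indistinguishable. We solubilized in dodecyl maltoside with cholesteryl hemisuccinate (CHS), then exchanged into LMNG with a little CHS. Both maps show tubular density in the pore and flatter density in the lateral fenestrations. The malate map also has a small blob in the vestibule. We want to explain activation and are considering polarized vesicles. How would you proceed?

Repurify without CHS and classify by what fills the pore before you invest in vesicles. The sterol of CHS can lodge in a fenestration while its succinate binds the arginines meant for malate, which appears to trap lipid-plugged states. Even a little can compete with millimolar malate, because it accumulates in micelles.

1. Revisit those flat densities. See whether a sterol fits and whether its head group reaches likely malate-binding residues. Your vestibule blob may be malate, but that would not exclude competition at another site.

2. Extract in plain dodecyl maltoside and exchange into plain LMNG, keeping all other conditions as before. This is the decisive step. Prepare grids both with and without 12 mM malate so that you can separate its effect from the loss of CHS.

3. Run classification focused on the pore and fenestrations, with no imposed symmetry, and work equally hard on old and new data. Unplugged particles may be a minority, with backbones only about 1 Å from the plugged ones. Judge classes by lipids, ligands and side chains.

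4. Identify any tubes that remain. Chains of 16–18 carbons point to phospholipid, as LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can confirm that a lipid is present, though not where it sits.

5. Calculate each pore profile twice, with the modeled lipids included and deleted. If the radius exceeds the roughly 1.8 Å needed by bare chloride only after deletion, the obstruction is lipid.

6. Mutate the proposed contacts and record malate responses by patch clamp. Simulate wide classes under voltage, since they may need further movement to conduct.

The support for this explanation comes from one channel, with competition inferred from overlapping sites, and lipid gating in native membranes is unproven. Until your comparison is complete, claim only that you saw no malate-dependent change in CHS. If leaving it out alters nothing, make the vesicles.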